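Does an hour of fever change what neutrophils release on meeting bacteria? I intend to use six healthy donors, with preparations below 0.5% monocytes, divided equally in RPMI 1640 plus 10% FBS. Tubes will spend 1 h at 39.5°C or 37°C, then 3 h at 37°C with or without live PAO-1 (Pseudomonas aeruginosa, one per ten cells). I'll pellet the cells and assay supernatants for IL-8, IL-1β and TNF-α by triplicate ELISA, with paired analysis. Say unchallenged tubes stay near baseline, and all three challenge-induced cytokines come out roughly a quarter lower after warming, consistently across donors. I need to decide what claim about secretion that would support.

I picture a neutrophil spending an hour at 39.5°C in serum-containing medium. That is an ordinary fever, enough to alter signalling and begin a mild stress response. It then returns to 37°C, meets bacteria and spends three hours making cytokines, so what I measure is the after-effect of warming.

Could warming followed by infection simply leave fewer cells alive? A similar fall in all three cytokines would fit that, and quiet unchallenged tubes don't establish survival. But I would need roughly a quarter of the productive cells to be lost beyond any loss in the control, and early enough to miss most of their secretion. Heat can hasten neutrophil apoptosis, yet this exposure is mild and the whole experiment lasts only four hours. The cells also start with just one bacterium per ten neutrophils. PAO-1 will multiply, but any heavy burden comes late. I would expect a small survival difference, well short of what is needed.

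I also wonder about the remaining monocytes, which make far more TNF-α and IL-1β per cell. Below 0.5%, they could still supply some of those two signals, but they are unlikely to account for the IL-8, which neutrophils produce readily. They are also divided equally between the tubes, so they limit how firmly I assign each cytokine to a cell type without creating the temperature difference.

I would take the result as supporting the claim that one hour of prior fever-range warming reduces bacteria-induced IL-8, IL-1β and TNF-α release from highly purified human neutrophil preparations by about a quarter over the next three hours. Reduced secretion is the likeliest reading, and an endpoint live-cell count would be an easy confirmation. The result would not identify the step affected, or show what happens when fever continues during the encounter.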